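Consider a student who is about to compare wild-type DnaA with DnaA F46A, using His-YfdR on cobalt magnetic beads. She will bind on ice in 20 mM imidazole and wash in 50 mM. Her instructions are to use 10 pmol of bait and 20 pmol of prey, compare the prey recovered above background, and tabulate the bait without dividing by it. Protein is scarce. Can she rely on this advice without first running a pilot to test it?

She can. For these proteins under these conditions, comparison at a fixed bait input distinguishes the two variants. The reason for avoiding division is also secure: more YfdR returns with the beads when wild-type DnaA is present, while F46A produces no increase. A prey-to-bait ratio consequently cancels some of the very difference she wants to display. The physical basis of the added retention is still open, but her calculation does not depend on it.

The measurement does require its ordinary blanks and standards. For each variant, she should process 20 pmol with beads and no bait, quantify the bands against known amounts of protein, and calculate:

Specific recovery = DnaA eluted with YfdR − DnaA eluted without YfdR.

The result describes how much prey is recovered and should not be quoted as a fold change in affinity.

It is division that would need a preliminary test, showing that bait recovery with each prey matches that of bait alone. Wild-type DnaA fails that requirement here. She should skip the pilot, follow her instructions, and spend the protein on independent repeats.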